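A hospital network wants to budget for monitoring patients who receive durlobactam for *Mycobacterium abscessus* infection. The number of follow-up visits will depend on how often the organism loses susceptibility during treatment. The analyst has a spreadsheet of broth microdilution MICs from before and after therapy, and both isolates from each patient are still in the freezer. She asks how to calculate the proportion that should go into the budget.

The proportion equals pairs with a rise of at least fourfold, divided by pairs tested. Each rise reflects both the bacterium and its growth conditions. In laboratory strains, losing PonA1 raises the durlobactam MIC more than sixteenfold on agar but twofold at most in broth. Such pairs would enter the spreadsheet's denominator and never its numerator, making the budget too small.

Therefore, retest every pair, including apparently stable ones, by dilution in 7H10 agar. Divide the later MIC by the earlier one, and count related pairs whose ratio repeatedly reaches four.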